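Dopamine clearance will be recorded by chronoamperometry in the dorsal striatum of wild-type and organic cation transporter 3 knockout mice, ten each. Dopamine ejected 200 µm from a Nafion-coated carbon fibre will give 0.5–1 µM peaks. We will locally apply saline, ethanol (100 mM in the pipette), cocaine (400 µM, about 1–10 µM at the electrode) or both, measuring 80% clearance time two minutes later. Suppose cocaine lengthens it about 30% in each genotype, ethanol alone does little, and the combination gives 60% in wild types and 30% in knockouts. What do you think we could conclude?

Let's imagine we credit OCT3 with ethanol's extra effect and turn out to be wrong. What could have slipped past us? One candidate is that the knockout changes cocaine's potency or maximum effect, leaving no room for further slowing. But cocaine gives 30% in both genotypes, so we have direct evidence that this dose is about equally effective. We would need the knockouts to hit a ceiling at exactly the wild type's partial response. A 30% delay is modest for a region so dependent on the dopamine transporter, making that coincidence unlikely.

Could ethanol or the extra ejection instead alter the electrode or local diffusion? Saline and ethanol alone cover most of that. What remains would have to add 30 percentage points only with cocaine and only in wild types, which is hard to get from a physical artefact.

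We could also overread the mechanism. Removing a transporter tells us that an effect needs it, but ethanol might act on it indirectly. That limits our wording without changing the comparison.

So, provided the genotype difference in ethanol's added effect holds up, we can conclude that ethanol enhances cocaine's slowing of striatal dopamine clearance in an OCT3-dependent way under these local conditions. The likeliest picture is that the dopamine transporter normally masks OCT3's contribution, so ethanol alone does little. Once cocaine partly blocks the main route, OCT3 matters more and ethanol's interference shows, while knockouts have no such route to lose. Showing direct inhibition of OCT3 would take a separate transport assay.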